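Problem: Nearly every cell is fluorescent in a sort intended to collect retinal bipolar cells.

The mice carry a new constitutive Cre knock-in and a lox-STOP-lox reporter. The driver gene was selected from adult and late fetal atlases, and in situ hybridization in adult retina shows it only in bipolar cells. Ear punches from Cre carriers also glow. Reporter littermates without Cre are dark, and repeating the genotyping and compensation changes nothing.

The glowing ears, seen only in Cre carriers, suggest recombination in early embryonic cells that gave rise to both skin and retina. Parental germline recombination or maternal carryover would be suspected if noncarriers glowed too.

Neither atlas covers that period, and adult staining or a direct reporter cannot reveal expression that has ended. Tnfrsf17 (BCMA) is a useful precedent: it is limited to antibody-secreting cells in adults, is transiently expressed at the 4- to 8-cell stage, and gives body-wide labeling as a constitutive Cre driver.

To investigate, plot the driver's expression for the oocyte, zygote, each cleavage stage, morula and blastocyst, and continue through implantation and the following days. Keep each stage distinct, because a silent blastocyst excludes neither an earlier nor a later pulse. A peak supports the diagnosis but does not prove when Cre acted.

Pause colony expansion and confirm the spread in blood and liver. For sorting, change to a direct fluorescent reporter. For permanent marking, try adult-induced CreERT2 and validate it against uninduced animals.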